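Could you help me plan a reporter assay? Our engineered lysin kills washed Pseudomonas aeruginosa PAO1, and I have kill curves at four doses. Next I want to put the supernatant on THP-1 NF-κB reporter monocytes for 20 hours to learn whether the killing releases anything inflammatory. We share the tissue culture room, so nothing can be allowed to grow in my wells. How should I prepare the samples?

The usual preparation is 0.22 µm filtration, but that can reduce a severalfold response to baseline, possibly by trapping aggregates of lysin and bacterial debris. Let the enzyme do the sterilizing instead. Choose a dose that leaves no survivors, keep most of the supernatant unfiltered, and filter a matched portion purely for comparison. Plate 100 µL of each with residual lysin neutralized, and require no colonies after at least overnight incubation at 37°C. Assay both, since evidence for this loss is limited. If the filtrate reads lower, trust the unfiltered result.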